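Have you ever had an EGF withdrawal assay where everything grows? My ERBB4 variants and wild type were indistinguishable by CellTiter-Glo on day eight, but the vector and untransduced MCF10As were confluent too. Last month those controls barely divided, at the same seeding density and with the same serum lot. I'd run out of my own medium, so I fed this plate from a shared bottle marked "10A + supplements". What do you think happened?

My best bet is that the shared bottle contained EGF. "10A + supplements" probably means complete growth medium, usually with 20 ng/mL EGF, which would make everything confluent by day eight. Growth of the untransduced cells points away from your constructs, and the medium is the thing you know changed. This plate can't tell you whether the variants differ.

Ask whoever made the bottle, then set up the repeat with a small check alongside: untransduced cells in fresh EGF-free medium, the shared medium, and fresh medium plus 20 ng/mL EGF. You should see the difference in three or four days. Growth in only the last two pins it on the bottle.

For the fresh medium, match last month's recipe. The usual one is DMEM/F12 with 2 to 5% horse serum, 0.5 µg/mL hydrocortisone, 100 ng/mL cholera toxin and 10 µg/mL insulin. If you normally reduce serum or omit insulin, the shared bottle may have undone that too. Seed at your previous density, let the cells attach, wash twice with PBS and switch to withdrawal medium, feeding every three days. Include each line with EGF to show that all can grow.

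If the controls also grow in fresh EGF-free medium, the next suspect is carryover, which gives an early burst that then stalls. An extra wash and another medium change at 24 hours should fix that. Sustained growth would suggest the cells have drifted or been mixed up, so go back to an early vial.

Add day-zero and day-four CellTiter-Glo plates, since confluence at day eight can hide real differences, and make enough medium for every feed in one bottle marked "NO EGF".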